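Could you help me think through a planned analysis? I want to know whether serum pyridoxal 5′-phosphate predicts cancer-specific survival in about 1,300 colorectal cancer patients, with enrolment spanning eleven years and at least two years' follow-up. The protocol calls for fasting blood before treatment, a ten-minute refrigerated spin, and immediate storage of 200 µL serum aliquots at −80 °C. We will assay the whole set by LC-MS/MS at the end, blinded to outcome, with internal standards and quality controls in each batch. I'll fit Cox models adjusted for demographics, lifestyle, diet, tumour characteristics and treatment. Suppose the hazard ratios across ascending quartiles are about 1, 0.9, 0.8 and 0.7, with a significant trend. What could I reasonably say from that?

Storage time could mimic this trend if older samples lost substantial PLP and earlier patients also fared worse. However, PLP keeps well in promptly frozen, unthawed aliquots at −80 °C, and any drift should be small beside the severalfold differences between patients. It is unlikely to explain your gradient.

You could reasonably report that higher pretreatment PLP is associated with better cancer-specific survival, with about a 30% lower hazard of colorectal cancer death in the highest versus lowest quartile, after adjustment for the measured covariates. Give the confidence intervals alongside the trend test. This supports PLP as a prognostic marker, although an observational association cannot establish that vitamin B6 supplements would improve survival.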